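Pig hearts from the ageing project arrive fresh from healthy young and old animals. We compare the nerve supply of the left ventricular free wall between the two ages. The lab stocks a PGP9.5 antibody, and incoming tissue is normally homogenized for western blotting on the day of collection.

Measure nerve fibers in sections.

1. Fix matched blocks before homogenizing. Myocytes also make PGP9.5 (UCHL1), supplying most of it in healthy mouse ventricle, so lysate cannot measure innervation.
2. Co-stain PGP9.5, troponin T and tyrosine hydroxylase to distinguish muscle and corroborate nerves.
3. Divide the area of fibers outside myocytes by myocardial area, and average per pig. Whole-field intensity would include muscle.
4. Report blots as total UCHL1. The mouse evidence is limited, and establishing the neuronal share in pigs would take a control such as denervated tissue.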